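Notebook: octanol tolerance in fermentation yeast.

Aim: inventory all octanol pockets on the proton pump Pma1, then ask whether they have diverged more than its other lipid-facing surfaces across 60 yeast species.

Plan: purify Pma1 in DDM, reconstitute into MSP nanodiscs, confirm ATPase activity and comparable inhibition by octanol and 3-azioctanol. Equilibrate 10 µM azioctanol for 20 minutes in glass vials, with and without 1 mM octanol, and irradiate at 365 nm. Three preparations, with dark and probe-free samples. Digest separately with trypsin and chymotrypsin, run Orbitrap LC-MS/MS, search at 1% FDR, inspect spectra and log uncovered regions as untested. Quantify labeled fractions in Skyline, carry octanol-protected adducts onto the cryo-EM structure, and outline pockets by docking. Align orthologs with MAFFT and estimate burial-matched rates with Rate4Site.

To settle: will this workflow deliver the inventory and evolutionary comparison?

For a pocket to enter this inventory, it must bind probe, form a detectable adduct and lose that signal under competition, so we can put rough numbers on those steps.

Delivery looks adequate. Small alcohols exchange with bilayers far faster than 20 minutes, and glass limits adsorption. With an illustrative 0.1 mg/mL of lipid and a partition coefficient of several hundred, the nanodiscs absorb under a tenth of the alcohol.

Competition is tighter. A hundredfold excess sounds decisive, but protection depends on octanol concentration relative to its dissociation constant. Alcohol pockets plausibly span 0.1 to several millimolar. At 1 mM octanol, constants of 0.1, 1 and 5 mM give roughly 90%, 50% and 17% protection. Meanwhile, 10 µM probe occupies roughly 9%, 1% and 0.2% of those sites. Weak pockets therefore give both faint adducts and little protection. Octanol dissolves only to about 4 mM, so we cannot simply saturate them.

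What, then, does the protection filter do to a real pocket whose label falls by only 17%? With three preparations, that could easily be lost in the scatter. Protection would be weaker still if the probe bound much more tightly than octanol or both fitted in the pocket. We would discard the site and then count it as ordinary lipid-facing surface, shortening the inventory and contaminating the comparison. Protection can raise a site's priority, but its absence leaves the site unresolved.

I would proceed with two changes. First, replace the filter with a ranking. List every confident adduct, label at 3, 10, 30 and 100 µM azioctanol, and plot each peptide's labeled area over its labeled plus unlabeled area. Compare curve shapes, since heights depend on local chemistry. Put protected sites labeled at low concentrations in the first tier. Put reproducible, unprotected sites that label early and plateau in the second, advancing them where the structure and docking support a nearby pocket. Rank linear responders last, as weak or nonspecific.

Second, exclude all unresolved sites from the background and run the Rate4Site comparison twice, using the first tier alone and then both tiers. We should report the inventory by tier and trust the evolutionary conclusion only if it holds both ways.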